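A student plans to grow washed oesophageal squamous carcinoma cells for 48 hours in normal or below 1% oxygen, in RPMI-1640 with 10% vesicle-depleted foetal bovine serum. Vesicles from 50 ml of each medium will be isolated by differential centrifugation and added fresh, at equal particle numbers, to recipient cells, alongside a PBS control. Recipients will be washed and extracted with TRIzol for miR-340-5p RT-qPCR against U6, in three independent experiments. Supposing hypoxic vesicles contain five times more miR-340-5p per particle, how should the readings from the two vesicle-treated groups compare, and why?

Let's write down what the PCR sees: the recipients' own miR-340-5p plus whatever the preparation delivers, all relative to U6. We add equal particle numbers, so with similar uptake the delivered amount should be five times greater with hypoxic vesicles.

Could free RNA from the medium produce the rise instead? Naked RNA survives poorly in serum, pellets poorly and enters cells inefficiently. Protein-bound miRNA is more stable and a little may co-pellet, but most stays in the supernatant, and we wash the recipients before extraction. Any bovine contribution comes from the same depleted serum in both arms. To explain the difference, carry-over would have to survive all those steps, rival the vesicle cargo and favour the hypoxic preparation. That is unlikely compared with the fivefold enrichment we already have in the particles. If we later want to demonstrate enclosure, RNase and protease treatment with and without detergent would do it.

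Next we ask how much the endogenous pool dilutes the contrast. Let's call the PBS level 1 and the contribution from normoxic vesicles x. Our two readings become 1 + x and 1 + 5x. Purely for illustration, x = 0.25 gives a 1.8-fold difference, while x = 1 gives threefold. A very small x would make the gap hard to resolve, and the PBS arm tells us where we stand. The recipients themselves aren't being made hypoxic, so we have little reason to expect U6 to shift enough to reverse the order.

We should therefore expect more miR-340-5p in cells given hypoxic vesicles than in those given normoxic vesicles, with the latter at or above the PBS level. The difference will probably be less than fivefold, at most about 2.3 normalised cycles from delivery alone, because each hypoxic particle adds more cargo on top of the same cellular baseline.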